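An assay that waits for one particular consequence misses activity that takes another form.

The coral Montipora digitata can eject its digestive filaments in response to small doses of the solvent dimethylformamide, for unknown reasons. Its colour, photosynthesis and survival look normal at much higher doses. A toxicity test limited to those measures therefore passes a stressed animal as unaffected.

Any negative result covers only the responses that were scored.

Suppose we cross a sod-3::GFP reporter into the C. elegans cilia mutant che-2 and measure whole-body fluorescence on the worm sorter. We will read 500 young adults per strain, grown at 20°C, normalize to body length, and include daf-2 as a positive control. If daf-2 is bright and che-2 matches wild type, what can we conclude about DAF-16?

The sorter sees only one of the regulator's outputs. Just as stress need not bleach a coral, DAF-16 activity need not raise sod-3, so we could exclude it wrongly. The bright control shows only that the reporter responds in daf-2 animals.

Young adults of another sensory mutant, daf-10, induce neither sod-3 nor mtl-1, yet largely need daf-16 for longevity. Their DAF-16-like signature is mainly lowered expression of repressed targets. The reason is unknown, and for che-2 this is only a suspicion. Report no detectable reporter induction, then check as follows.

1. Grow at least three biological replicates on identical bacteria.
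2. Measure dod-24, dod-17 and C32H11.4 by qRT-PCR, scoring them separately from induced targets.
3. If both classes are flat, profile genome-wide.
4. Retest changes in daf-16 and daf-12 null backgrounds against the single nulls, since these genes have several regulators. Assign to DAF-16 only those that weaken significantly in its absence.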